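Living cells respond to the reagents we use to watch them, so even a control can be a treated sample. Bafilomycin, added to measure cellular recycling by halting its final step, also turns up a signal that starts the process, probably through reactive oxygen. The response to starvation then looks too small.

Likewise, fluorescent tags for a lipid on the cell's sorting compartments monopolise that lipid. A central recycling station disperses, although cargo still leaves on schedule. Neither tool is a bystander.

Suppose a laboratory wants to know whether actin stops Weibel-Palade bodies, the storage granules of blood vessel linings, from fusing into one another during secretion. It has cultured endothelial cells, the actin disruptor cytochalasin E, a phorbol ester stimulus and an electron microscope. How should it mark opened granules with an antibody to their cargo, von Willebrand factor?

Marking them as they open would again put a tool inside the working process, where it could shift the result. Like the lipid tag, the antibody detains what it binds, and actin could be blamed for the consequences.

The twist is that antibody alone does little. Cytochalasin alone leaves granules gaping for minutes, with no additional merging. Combined, they take merging from roughly a tenth of events to half, probably because trapped cargo stalls membrane retrieval.

The laboratory should therefore test drug and vehicle, each with and without antibody during secretion. It should gold-label exposed cargo after fixation, leaving membranes unpermeabilised, and read actin's role from granule contacts in the antibody-free pair.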